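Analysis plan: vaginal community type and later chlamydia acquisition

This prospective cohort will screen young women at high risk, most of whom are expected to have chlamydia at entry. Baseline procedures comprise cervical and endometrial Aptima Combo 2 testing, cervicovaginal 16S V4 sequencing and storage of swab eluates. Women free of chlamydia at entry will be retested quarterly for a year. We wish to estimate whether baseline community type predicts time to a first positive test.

The follow-up analysis depends on who is counted as negative at entry. In this population and with these assays, sequencing can detect Chlamydia trachomatis DNA in women whose clinical test is negative. Discarding their reads as cross-talk would admit women who already carry that DNA to a cohort meant to start without it. We will allow for about 10 percent of baseline negatives being reassigned, a planning figure drawn from few cases.

Baseline status will be established as follows.

1. Clinical results will be recorded for both sites, and equivocal cases excluded.
2. Sequence variants will be assigned with RDP trainset 18, which resolves C. trachomatis. We will not rely on vSpeciateDB for this assignment.
3. Every test-negative woman with chlamydial reads will be flagged before abundance filtering.
4. DNA will be extracted from her stored cervical or endometrial eluate and tested in triplicate by chlamydial 16S rDNA qPCR. This is the deciding step, because misassignment between libraries cannot make an independent swab positive.
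5. Doubtful confirmations will be retested on separate specimens with extraction blanks, preferably against a non-16S target. Reproducible amplification with clean blanks will count as confirmation, and amplification in blanks as contamination.
6. Endometrial status will be assigned on its own. Women for whom it is unresolved will be omitted only from upper-tract analyses.

A positive clinical result will stand without supporting reads, since cervicovaginal sequencing fails to detect about two fifths of infections. Reassignment will denote the presence of chlamydial DNA, which does not establish active infection.

Confirmed women will be classed as positive at entry. The time-to-event model will be fitted to the remaining baseline negatives, including flagged women whose qPCR did not confirm their reads.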